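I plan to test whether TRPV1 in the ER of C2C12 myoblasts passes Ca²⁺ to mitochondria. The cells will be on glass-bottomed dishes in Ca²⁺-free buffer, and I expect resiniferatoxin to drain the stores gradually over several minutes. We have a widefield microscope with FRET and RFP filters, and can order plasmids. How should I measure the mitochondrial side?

The word to notice in your question is "gradually". When something trickles into a space while pumps remove it, its concentration may hardly change, and an indicator suited to big swings can draw a flat line.

Here the trickle is TRPV1 release, and SERCA returns Ca²⁺ to the ER as it escapes. Matrix Ca²⁺ may stay close to 0.1 µM, far below the roughly 0.6 µM Kd of the familiar FRET sensor 4mtD3cpv. You could then mistake modest transfer for none. In H9c2 cells, that sensor reports ATP responses but misses this leak, probably owing to its affinity and perhaps its dynamic range. The evidence comes from one line, so for C2C12 it is a suspicion.

I would order mito-R-GECO1, which does detect the H9c2 rise, and transfect 48 hours ahead. Titrate resiniferatoxin up to 10 µM against an ER sensor to establish that your stores really release. Then image the matrix every 5 seconds, adding the drug after a baseline. Avoid preincubation, since in H9c2 cells matrix Ca²⁺ has dropped below normal by half an hour. Check pH in parallel, finish with 1 µM ionomycin, and compare each cell's (F − F₀)/F₀ with time-matched vehicle.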